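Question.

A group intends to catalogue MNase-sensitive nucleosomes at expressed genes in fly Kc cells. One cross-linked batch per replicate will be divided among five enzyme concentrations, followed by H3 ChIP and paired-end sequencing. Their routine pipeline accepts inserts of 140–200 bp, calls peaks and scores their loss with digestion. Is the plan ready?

Model answer. Unequal fixation between doses is the usual concern, but each series comes from one batch.

The weakness is an acceptance rule applied before any candidate is assessed. Such rules concentrate their errors among the least robust cases. For example, demanding large, textbook currents would probably exclude many sound recordings from tiny, delicate immune cells.

Here the casualties are the very particles sought. Fragile nucleosomes are already shorter than 140 bp after the mildest digestion, so the catalogue would omit them and label their promoters depleted.

The analysis must change first. Retain fragments below 140 bp as a separate class, because merging sizes buries them. Express each digest's short-fragment coverage per million short fragments, and locate candidates in the lightest digest, excluding debris from ordinary nucleosomes. Regress log signal on log MNase concentration, correct the slopes for GC content, and treat strongly negative ones as fragile.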